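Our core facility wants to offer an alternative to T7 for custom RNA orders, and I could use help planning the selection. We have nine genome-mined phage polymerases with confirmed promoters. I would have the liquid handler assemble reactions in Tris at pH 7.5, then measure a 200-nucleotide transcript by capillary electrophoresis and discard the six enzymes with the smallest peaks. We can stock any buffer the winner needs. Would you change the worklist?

I would double it, giving each enzyme a reaction at pH 6.5 alongside the one at 7.5. When transcription is read by short-aptamer fluorescence, some T7 and SP6 relatives give about two to six times more signal at 6.5, so one standard condition can sell a candidate short. Your instrument measures the amount of RNA, for which that gain isn't established, and the paired reactions will show whether it applies to your nine.

Program 6.5 exactly, because the fluorescence benefit is mostly gone at 7. Replace Tris, which buffers poorly in that range, with one buffer covering both settings. You could start with Bis-Tris propane and adjust it, measuring the pH of the assembled mixes. Include T7, analyse equal reaction volumes under denaturing conditions, and keep the three enzymes with the largest full-length peaks at either pH.

Repeat the paired comparison on a customer's intended template before producing it with a new enzyme. For mRNA-length orders, go on using T7 until one of the three delivers the same full-length yield.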